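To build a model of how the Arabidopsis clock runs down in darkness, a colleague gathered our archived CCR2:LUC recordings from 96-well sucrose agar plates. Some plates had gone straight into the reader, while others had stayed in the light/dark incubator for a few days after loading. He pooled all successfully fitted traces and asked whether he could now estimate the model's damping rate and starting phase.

Rhythms in darkness can damp faster with each light/dark cycle previously spent in the wells, and peak about an hour later per cycle at first. His parameters would therefore partly describe plate storage. He should group traces by days in the wells and calibrate on plates recorded from dusk on loading day. Unfitted seedlings belong in the robustness average, each with a relative amplitude error of 1, or the clock will look too strong. Evidence for this effect is limited to one laboratory, so he should compare damping, phase and failure percentages across his groups.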